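When does a label stop meaning what its name says? In fruit flies, a genetic switch described as brain-specific can raise sleep and later lower it. That resembles the brain balancing its books, but the drop probably comes from nerve cord neurons that carry the switch too.

Likewise, the marker O4 is used to recognise myelin-forming cells. When rat fat-derived cells are reprogrammed, however, a single factor turns it on in incompletely converted cells, which inflates the apparent success.

Both labels reach beyond their reputations, and the extra cells get counted as the intended ones.

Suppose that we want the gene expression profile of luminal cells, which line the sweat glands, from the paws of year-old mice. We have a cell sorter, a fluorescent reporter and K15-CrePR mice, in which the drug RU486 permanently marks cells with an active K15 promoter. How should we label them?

Here too, one tag would decide identity, and could collect strangers. K15 is the switch, and the strangers are the contractile myoepithelial cells surrounding the lining. Their muscle genes could be credited to luminal cells.

K15 seems to become less selective as glands mature, so that adult dosing, even for two days, can mark both layers. Give RU486 daily on postnatal days 5–9, then let the mice age. Because laboratories report mixed results, stain paws at day 22, and again before sorting, for luminal K8 and myoepithelial p63. Sort only if virtually all marked coil cells are luminal.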